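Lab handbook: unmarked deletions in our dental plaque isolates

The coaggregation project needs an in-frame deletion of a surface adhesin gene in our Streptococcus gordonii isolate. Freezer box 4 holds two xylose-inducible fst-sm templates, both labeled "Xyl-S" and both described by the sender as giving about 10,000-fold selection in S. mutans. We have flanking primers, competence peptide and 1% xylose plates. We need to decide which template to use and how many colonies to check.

1. Sequence each template's repressor, promoter, ribosome binding site and fst-sm gene. One label can cover different alleles.
2. Start with XylR(A7T), testing any other variant alongside it. A7S matches it in S. mutans, but in S. gordonii expect roughly thousandfold selection from A7T and essentially none from A7S. Evidence covers only one S. gordonii strain, so ours needs checking.
3. Check the isolate for a matching antitoxin, which could block selection.
4. Insert at the adhesin locus, since site matters too. Plate dilutions of several clones with and without xylose, and calculate R as uninduced divided by induced CFU/mL.
5. Require R of at least 1,000 and normal uninduced growth, because leakiness favors suppressors.
6. If R is near one, switch variants, because screening could take thousands of colonies. Try a second locus to separate host from site effects.
7. For replacement frequency f, calculate p = f/(f + 1/R) and screen ln(0.05)/ln(1 − p) colonies for a 95% chance of success.
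8. Run a no-DNA control to reveal background. Confirm marker loss, sequence the deletion, and complement any phenotype to exclude secondary mutations.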